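A rod three times longer than it is wide scores about 1.5 on form factor, a measure of departure from roundness. So does a circle with a small bud. Dot-like mitochondria that fragment, probably by budding, can thus seem to be fusing into tubules, unless their size is measured independently.

In bone grafts grown from cells in gel, round empty spaces look like marrow fat. Yet they can fail to stain for fat, and are then probably pockets of gel. The mechanisms differ, but in each case one outline has two possible origins.

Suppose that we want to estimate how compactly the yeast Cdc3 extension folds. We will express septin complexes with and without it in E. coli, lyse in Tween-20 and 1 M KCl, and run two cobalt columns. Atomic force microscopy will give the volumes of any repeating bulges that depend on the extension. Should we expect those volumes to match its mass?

Again, a shape would be measured before its identity is known, leaving room for a substitute.

| Observation | Usual reading | Alternative |
|---|---|---|
| Less circular mitochondrion | Fusion | Fragmentation |
| Round space | Fat cell | Probably gel |
| Periodic bulge | Protein domain | Probably bound lipid |

The volumes need not match. Septins seem able to bring E. coli lipid through detergent, salt and both columns, and it would be spaced as regularly as its binding sites. Any added bulk would make the extension seem more loosely folded than it is.

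Losing the bulges on deletion fits both explanations, so test each construct for lipid, much as the graft needs its stain:

- Extract samples and a buffer blank with chloroform and methanol, and look for phospholipids and detergent by mass spectrometry.
- Watch for bulges that fuse or spread into patches 4–5 nm thick.
- Compare volumes with about 1.2 nm³ per kDa, allowing for tip broadening, but interpret them as folding only if they stay fixed and sensitive lipid assays are negative.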